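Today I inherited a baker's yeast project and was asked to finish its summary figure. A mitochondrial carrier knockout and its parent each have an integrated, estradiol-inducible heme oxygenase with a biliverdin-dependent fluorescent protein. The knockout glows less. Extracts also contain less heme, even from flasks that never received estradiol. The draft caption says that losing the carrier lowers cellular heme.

I can't justify that caption yet. Withholding estradiol leaves the cassette in place, and stray oxygenase could shift heme differently in each strain. Extracts would share that distortion. Without the cassette, the knockout might actually be heme-rich, though I have no evidence either way in yeast.

I'll grow cassette-free versions of both strains beside the induced and uninduced ones, in matched replicates, and assay heme chemically per dry weight. Only the cassette-free knockout/parent ratio tells me what the deletion does. Meanwhile, my caption will say "in sensor-carrying cells."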